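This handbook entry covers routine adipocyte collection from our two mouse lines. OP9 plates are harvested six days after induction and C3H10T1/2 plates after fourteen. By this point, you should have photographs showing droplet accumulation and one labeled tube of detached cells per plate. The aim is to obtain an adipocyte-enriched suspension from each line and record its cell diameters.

1. Reserve some mixed, unspun cells so that you can detect losses.
2. Centrifuge gently and inspect top and bottom for nucleated, lipid-rich cells before discarding anything. Cultures differ in flotation for unknown reasons.
3. Expect OP9 adipocytes in the pellet, among all stages (about 7–40 µm, many over 35 µm). Skimming would miss them.
4. Collect and wash any floating layer, which C3H10T1/2 can produce, because it is already enriched.
5. Separate gently by size when adipocytes pellet or defined diameters matter, since spinning leaves the sizes mixed.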